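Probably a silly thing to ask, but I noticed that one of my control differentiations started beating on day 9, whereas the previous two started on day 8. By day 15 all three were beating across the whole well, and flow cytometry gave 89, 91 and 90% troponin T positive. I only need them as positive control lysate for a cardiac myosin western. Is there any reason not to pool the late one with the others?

No, go ahead and pool them. A day's difference in the onset of beating is normal variation, and 89, 91 and 90% troponin T positive is effectively identical purity. All three should give a strong cardiac myosin band.

Freeze the pooled lysate in single-use aliquots at −80°C, and you'll have a consistent positive control for future blots too.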